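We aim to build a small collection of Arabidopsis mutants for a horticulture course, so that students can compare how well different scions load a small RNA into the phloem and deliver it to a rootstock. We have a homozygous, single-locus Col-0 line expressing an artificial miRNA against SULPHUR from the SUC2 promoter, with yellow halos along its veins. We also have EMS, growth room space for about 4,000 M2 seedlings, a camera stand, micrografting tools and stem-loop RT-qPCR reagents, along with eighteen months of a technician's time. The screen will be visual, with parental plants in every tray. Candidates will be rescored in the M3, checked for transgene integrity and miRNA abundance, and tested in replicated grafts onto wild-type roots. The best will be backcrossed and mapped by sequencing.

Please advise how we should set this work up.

Your screen and your teaching goal concern somewhat different steps. The halo reports miRNA moving from companion cells into surrounding leaf tissue and silencing SULPHUR there, while delivery to a rootstock requires entry into sieve elements and transport. Some mutations should affect both, but I would expect many green candidates simply to have a silenced transgene or defective miRNA production or action. Your transgene and abundance checks address the first two, and the grafts test delivery directly, so the main risk here is a low yield. About 4,000 M2 seedlings will not saturate the screen, although a small collection does not require that.

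I am more concerned about the graft readout, on which every useful mutant depends. Roots will not show a halo, so you must measure a small amount of imported miRNA by RT-qPCR. If parental delivery is barely above background, reduced delivery will be unscorable, and you might discover that only after most of a year. Adventitious roots from the scion could also mislead you, since they express the transgene and even a fragment could swamp the imported signal.

Variation in halo size with lighting or age worries me less, given parents in every tray and M3 rescoring. Backcrossing and mapping should deal with unrelated EMS mutations, and eighteen months looks adequate, if tight, for a few lines.

I would start the mutagenesis now and keep your sequence of screening, rescoring, grafting and mapping. While the M1 grows, graft parental scions onto wild-type roots alongside wild-type self-grafts, and commit to the M2 screen once parental root signal remains clear of background after a fivefold dilution in wild-type RNA. Throughout, discard grafts with adventitious roots and harvest well below the union. Choose for the course those lines whose root miRNA is reproducibly altered relative to the amount in their scions.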